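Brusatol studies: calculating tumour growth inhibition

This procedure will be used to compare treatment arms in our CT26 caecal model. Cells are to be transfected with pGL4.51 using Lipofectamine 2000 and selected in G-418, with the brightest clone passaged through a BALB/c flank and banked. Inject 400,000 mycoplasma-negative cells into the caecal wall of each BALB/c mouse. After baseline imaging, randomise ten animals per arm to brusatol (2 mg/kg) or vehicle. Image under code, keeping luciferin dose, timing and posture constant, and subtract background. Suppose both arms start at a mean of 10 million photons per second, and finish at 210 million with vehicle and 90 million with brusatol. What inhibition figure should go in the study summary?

Bioluminescence tracks tumour burden provided that light output per viable cell is comparable between arms. Brusatol can inhibit protein synthesis, and firefly luciferase turns over within hours, so imaging shortly after dosing could dim living cells. Explaining the whole difference would require a 57% loss of light per cell. Appreciable dimming is plausible in the first hours, but should largely subside as drug clears and enzyme is replaced. Imaging just before a scheduled dose, at least a day after the previous one, makes this an unlikely main explanation, and excised tumour weights provide a simple check.

A selected, mouse-passaged clone might also differ in sensitivity from parental CT26. Both arms receive the same banked cells, however, so this limits generalisation without biasing the comparison.

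The vehicle signal increases by 210 − 10 = 200 million photons per second, and the brusatol signal by 90 − 10 = 80 million. Growth inhibition is therefore 100 × (1 − 80/200) = 60%.

The summary should state 60% tumour growth inhibition by baseline-corrected bioluminescence in this CT26 clone, giving the interval between dosing and imaging. Comparing endpoints alone gives 57%, which describes the reduction in final signal.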